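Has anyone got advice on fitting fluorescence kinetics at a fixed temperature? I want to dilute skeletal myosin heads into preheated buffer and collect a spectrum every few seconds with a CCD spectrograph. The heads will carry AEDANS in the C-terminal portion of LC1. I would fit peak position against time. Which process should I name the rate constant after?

Your dye is on a chain that can come off the head, and that chain emits approximately 5 nm bluer when it does. A blue drift over time therefore has the same ambiguity as a blue step in a ramp. Calling it a burial rate would ignore release, however good the fit.

Desalt your samples first, since unattached dye can bias them red. On the same spectrograph, acquire replicate spectra of free labelled LC1 and unheated heads, with label position, buffer and temperature matched. Then dilute free LC1 into the hot buffer and follow it for the full run.

Should it remain no bluer than the unheated heads throughout, release alone cannot account for a blue drift, and burial or aggregation is where to look. Should it be bluer at any time, keep release and burial in play.

A release rate then needs an independent time course that agrees in both speed and extent. Spinning timed aliquots won't supply one, because pelleting waits on heavy-chain aggregation. Until you have one, name your constant the rate of thermal change around the probe.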